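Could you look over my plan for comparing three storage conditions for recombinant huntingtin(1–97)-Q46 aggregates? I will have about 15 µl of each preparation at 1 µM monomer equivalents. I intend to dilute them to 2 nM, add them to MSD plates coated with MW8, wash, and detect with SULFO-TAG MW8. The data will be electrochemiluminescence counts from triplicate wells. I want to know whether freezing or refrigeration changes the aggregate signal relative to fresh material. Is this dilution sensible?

A hasty review would reject 2 nM as too dilute and have you spend your stocks for nothing. That objection applies to MW8/MW8 TR-FRET, which detects nothing from these aggregates below roughly 40 nM and is best run at several hundred nanomolar to 1 µM. You are using washed electrochemiluminescence plates, where the same pair detects the same aggregates at over a thousandfold lower concentration. Low nanomolar samples are right for that format, so go ahead as planned.

1. Coat the plate with MW8, then block and wash it according to your usual MSD protocol.

2. Resuspend each preparation in the same way just before sampling, because aggregates settle. Use low-binding tubes throughout.

3. Add 2 µl of each 1 µM stock to 98 µl of assay diluent to make 20 nM. Mix, then add 20 µl of that to 180 µl of diluent to make 2 nM.

4. Make a standard curve from the fresh preparation, for example in threefold steps from 10 nM into the picomolar range. Include diluent alone as the blank.

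5. Load standards, blanks and triplicate samples at your normal well volume. Keep all storage conditions on one plate so that they share incubations and washes.

6. Incubate with shaking, wash, and add SULFO-TAG MW8 at your usual concentration. Incubate again, wash, add read buffer and read promptly.

7. Fit the standard curve and interpolate each sample. As in any immunoassay, dilute further and repeat any sample that falls on the flat top of the curve.

8. Express each stored sample as a percentage of the fresh one, and adopt the storage condition that stays closest to fresh material.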